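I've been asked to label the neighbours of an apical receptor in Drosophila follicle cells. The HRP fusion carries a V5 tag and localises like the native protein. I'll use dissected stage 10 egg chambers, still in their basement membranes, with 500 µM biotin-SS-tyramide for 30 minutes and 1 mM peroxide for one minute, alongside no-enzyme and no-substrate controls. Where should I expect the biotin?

The obvious worry is that HRP misdirects the receptor, but the fusion sits where the native protein does. What I'll actually see, though, is a permanent deposit left by something diffusible. Anything that can travel before leaving its mark can make its source seem present elsewhere. Viral tracers injected into the cerebellum can do this, probably by seeping along a fibre tract, and the neighbouring neurons they infect add false connections to the map.

My traveller is the tyramide radical. At this dose it probably exhausts nearby targets and carries on. In egg chambers it labels mainly basement membrane, so I expect a bright basal rim, micrometres from a dim apical line. I could end up calling matrix proteins receptor neighbours.

The standard recipe won't report proximity here even if both controls are blank, because the rim also needs enzyme and substrate. I'll run 500, 50, 40, 20 and 10 µM with unchanged timing and image V5 and biotin through the whole epithelium. I'll keep a dose with coincident peaks and reproducible signal, probably 10 µM, and redo the series if we switch compartments or move to whole ovaries.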